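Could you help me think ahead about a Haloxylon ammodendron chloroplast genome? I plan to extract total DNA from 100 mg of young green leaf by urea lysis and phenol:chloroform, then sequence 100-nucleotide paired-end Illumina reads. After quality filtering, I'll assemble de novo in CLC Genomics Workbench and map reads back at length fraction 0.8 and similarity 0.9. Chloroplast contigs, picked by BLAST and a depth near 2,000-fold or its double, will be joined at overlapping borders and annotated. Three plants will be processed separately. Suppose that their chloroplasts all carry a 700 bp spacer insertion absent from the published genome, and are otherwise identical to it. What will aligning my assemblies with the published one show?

Your total DNA will include mitochondrial reads, and plant mitochondria carry plastid-derived segments, so a false join is worth considering. To mimic this insertion, though, mitochondrial sequence would need depth comparable to the chloroplast's and convincing links to both flanks. In young green tissue it is usually several to tens of times less abundant, so your 2,000-fold depth criterion should exclude it. Minority reads from shared segments should not change the consensus either.

The insertion is also longer than your reads, but that matters mainly if it contains long repeats, and nothing here suggests that it does. De novo assembly will tile across ordinary sequence without needing it in the reference.

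You should therefore see all three assemblies matching the published genome except for the same 700 bp insertion, shown as a gap in the published sequence at that spacer. They will be 700 bp longer, or 1,400 bp if the spacer lies in the inverted repeat. Mapping back should show depth like that of the flanks, with reads and pairs crossing both boundaries. Set the same starting position and small single-copy orientation before aligning, so that these conventions don't look like rearrangements.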